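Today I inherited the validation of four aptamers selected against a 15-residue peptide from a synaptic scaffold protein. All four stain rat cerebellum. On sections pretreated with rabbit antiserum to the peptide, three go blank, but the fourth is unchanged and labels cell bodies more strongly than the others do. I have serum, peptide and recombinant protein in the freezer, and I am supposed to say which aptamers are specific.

My first impulse is to fail the fourth, but that assumes the rabbit made antibodies along the whole peptide. Fifteen residues could hold two epitopes, and the aptamer may have picked one that was poorly immunogenic. More serum would only add more of the same antibodies.

What I most need to know is whether aptamer and antibody fit on the peptide together. I will load protein A beads from the very serum used for blocking, wash them, and split them. Half get 3 µM peptide for an hour and half get buffer. Three washes will clear the free peptide. Then both get 1 µM aptamer for an hour, with one of the blocked aptamers in separate tubes as my negative control. Pre-immune beads will tell me whether the peptide is simply sticky.

After three more washes, I will elute with 0.15 M NaOH, neutralise with equimolar HCl, and run replicate real-time PCRs with a standard curve. I will divide copies recovered with peptide by copies recovered without. If only the fourth aptamer is enriched, a second epitope is plausible.

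That still leaves what it binds in cerebellum. I will premix 250 nM aptamer with a 50-fold molar excess of recombinant protein and leave the protein in during staining. The signal should fade. An aptamer to an unrelated protein should be unaffected, or my competitor may just be soaking up DNA. I also want an aptamer pull-down from homogenate, blotted with antibody, to show recognition of the endogenous protein.

The cell-body labelling decides nothing, since fixation and compartment affect epitope exposure. I will see whether heat retrieval brings the patterns together.

For now I am writing "unresolved". Agreement across the tests means we keep it, and failure with sound controls points off-target. I won't have mapped its site or excluded other targets, and knockout sections would be stronger evidence.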